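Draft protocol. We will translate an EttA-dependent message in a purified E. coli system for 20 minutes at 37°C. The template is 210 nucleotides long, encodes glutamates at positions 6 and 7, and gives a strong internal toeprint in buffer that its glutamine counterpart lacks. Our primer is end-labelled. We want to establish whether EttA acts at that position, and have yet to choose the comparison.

Comments. An assay that needs its subject to stay in place can miss anything short-lived. With early acidic residues, ribosomes probably leave some EttA sites before they can be toeprinted, which is why the ATPase-deficient mutant EttA-EQ2 is used to capture them.

This template, though, already gives a motif-specific band in buffer. Enough ribosomes remain for you to see the stall and watch for its removal, so trapping is unnecessary and the ordinary comparison will serve.

1. Translate both templates with buffer or 5 µM active EttA.
2. Include the usual initiation markers, ribosome-free controls and sequencing ladders.
3. Place the P-site codon about 15–16 nucleotides upstream of the band.
4. If EttA clears the band, interpret it as a stable stall that is rescued.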